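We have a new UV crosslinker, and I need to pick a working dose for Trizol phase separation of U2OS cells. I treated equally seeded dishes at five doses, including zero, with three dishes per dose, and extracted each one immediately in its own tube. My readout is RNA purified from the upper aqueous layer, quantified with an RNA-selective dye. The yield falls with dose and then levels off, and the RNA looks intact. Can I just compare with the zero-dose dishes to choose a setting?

Yes, that comparison suits your question. Separate unirradiated controls become misleading when interphase protein is used as evidence of binding. Free protein is recovered more readily once crosslinked complexes are present, which is why protein claims need isotope-labeled cells pooled before extraction and an RNase-dependent shift on a gel.

You are measuring RNA left in the aqueous layer. Extra free protein at the interphase contributes nothing to that signal, so your zero-dose dishes provide a suitable baseline.

For each dish, calculate the fraction of RNA depleted as 1 − (aqueous yield / mean zero-dose yield). Use the same collection and elution volumes throughout, and keep the readings within the dye's standard curve. Plot the individual dishes and their means against dose, then choose the lowest dose at which depletion reaches its plateau while the RNA remains intact. More exposure would add damage for little gain.

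Record the lamp distance, cell density, and amount of liquid over the cells, and use those conditions for subsequent preparations.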